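Beside the selection marker of the yeast plasmid pESC-LEU sits a transfer RNA gene that maps may omit. It reportedly reduces incorporation of a light-activated cross-linker into proteins, perhaps by misreading the codon reserved for it. Two proteins that really touch may then appear not to.

In flies, an inbred parent stock can lose many embryos very early. If it is the only control, mutant mothers whose embryos fail for a different reason seem unremarkable. In each case, a property of the supporting material is mistaken for an answer about the subject.

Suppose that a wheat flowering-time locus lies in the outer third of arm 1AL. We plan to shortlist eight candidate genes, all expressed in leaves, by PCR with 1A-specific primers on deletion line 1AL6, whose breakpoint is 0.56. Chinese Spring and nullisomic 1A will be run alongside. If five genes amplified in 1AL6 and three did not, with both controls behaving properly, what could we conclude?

Exclusion would depend on a single background having no surprises, and any it had would be attributed to the genes. The parts correspond as follows.

- The plasmid or parent stock corresponds to 1AL6.
- The extra gene or early embryo failure corresponds to DNA surviving from the "deleted" region.
- The missed contact or mutant effect corresponds to a true candidate rejected as proximal.

The resemblance is one of logic, and the wheat mechanism is unconfirmed.

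The three absences would support distal positions, but the five bands would exclude nothing, because 1AL6 retains some markers from the 0.61–1.00 bin. As with the flies, the remedy is further reference stocks. Keep all eight candidates and test them on 1AL3 (0.61) and 1AL1 (0.17), with several mapped markers to verify that the losses nest. Genes absent from both stay on the shortlist, and only those present in 1AL3 should be set aside as proximal.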